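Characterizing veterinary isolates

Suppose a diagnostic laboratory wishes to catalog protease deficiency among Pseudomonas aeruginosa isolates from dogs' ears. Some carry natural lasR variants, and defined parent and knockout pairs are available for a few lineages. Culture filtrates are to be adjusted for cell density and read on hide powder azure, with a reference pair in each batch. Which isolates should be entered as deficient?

The entries should rest on casein or elastin degradation. Hide can register the lasR protease loss in a reference strain yet overlook it in another background, where either of those substrates reveals it. This unexplained failure is known in engineered mutants of early cystic fibrosis isolates. How the assays compare in canine strains, natural variants or isolates lacking a parent is not established, so the laboratory must check its own material.

Begin by testing the defined pairs on both hide and skim milk agar. For the latter, apply 30 µL of filtrate to a 6 mm paper disk, incubate at 37°C for 16 hours, and record the cleared diameter less 6 mm. Confirm that diluting wild-type filtrate shrinks the zone.

Where hide reproduces the loss seen on milk, it is adequate for that background under those conditions. The approval does not pass to other ear isolates.

Survey the remaining collection on milk agar. Enter weak clearing as low casein-degrading activity, even alongside a normal hide value, and reserve attribution to lasR for strains with a matched parent.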